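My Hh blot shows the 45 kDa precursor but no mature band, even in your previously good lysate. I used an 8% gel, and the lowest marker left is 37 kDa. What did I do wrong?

You almost certainly ran the mature band off the bottom of the gel. The N-terminal Hh fragment is only about 19 to 20 kDa, and if your lowest remaining marker is 37 kDa, anything that small has probably gone with the dye front. Losing it from the previously good lysate too points to the gel, so there's no reason yet to suspect processing.

Reprobing won't recover it, but you can rerun the same samples with a few changes.

1. Use a 15% gel or a 4 to 20% gradient, either of which will show both forms. A 12% gel is also fine. Simply stopping an 8% Tris-glycine gel earlier won't help much, because proteins this small travel at or near the front.

2. Stop while the dye is still about a centimetre from the bottom. With a prestained ladder, check that the 15, 20 and 25 kDa bands are present and separated. If you use Bis-Tris gels, choose MES running buffer for better resolution in this range.

3. Transfer to a 0.2 µm membrane with 20% methanol and no added SDS, which helps small proteins bind. About an hour at 100 V in a cooled wet tank is a reasonable starting point.

4. Load the good lysate again, with untransfected cells as a negative control if you have them. Before blocking, check that the small markers transferred and that Ponceau shows protein below 25 kDa.

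If the small markers are visible in the new gel but missing from the membrane, they are probably passing through during transfer. Shorten the transfer and put a second membrane behind the first to check. If they transfer well but the control still lacks the mature band, try a fresh aliquot and confirm that your antibody recognises the N-terminal part, since a C-terminal antibody sees the precursor and a fragment of about 25 kDa instead.

Don't score cleavage from this blot, as some precursor is normal even when processing is working well.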